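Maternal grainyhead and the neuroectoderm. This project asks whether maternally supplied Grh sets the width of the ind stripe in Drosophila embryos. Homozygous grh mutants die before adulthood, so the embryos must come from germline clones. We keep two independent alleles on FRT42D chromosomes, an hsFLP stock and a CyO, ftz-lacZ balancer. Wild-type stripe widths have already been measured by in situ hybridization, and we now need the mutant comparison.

Most people would first try ovoD selection. However, the common 2R FRT ovoD chromosome is lethal over grh alleles, so the mothers never emerge. The transgene probably disrupts grh, although this has not been mapped.

1. Cross hsFLP; FRT42D grh/CyO virgins to FRT42D ubi-GFP males, which gives viable mothers.
2. Heat-shock the larvae at 37°C for one to two hours on two consecutive days to induce recombination.
3. Mate straight-winged virgin daughters to males without GFP. Wild-type fathers test maternal loss alone, while heterozygous fathers make half the clone-derived embryos zygotically mutant too.
4. Hand-pick GFP-negative embryos before fixation, because heterozygous germlines load every egg with GFP. Expect few, and multiplex your probes.
5. Confirm that unshocked mothers lay essentially only fluorescent eggs, so that darkness reliably indicates a clone.
6. With CyO, ftz-lacZ fathers, check that half the picked embryos stain. The reporter can go undetected without maternal Grh, so if fewer stain, validate another marker or record zygotic genotype as unknown.
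7. Repeat with the second allele at matched stages to test for linked mutations.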